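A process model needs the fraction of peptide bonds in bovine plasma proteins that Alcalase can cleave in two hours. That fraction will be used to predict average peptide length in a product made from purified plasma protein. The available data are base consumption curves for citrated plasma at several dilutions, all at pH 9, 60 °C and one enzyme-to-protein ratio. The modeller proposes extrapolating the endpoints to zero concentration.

Each cleaved bond consumes α equivalents of base, so V mL of normality N represents VN/α milliequivalents of cleavage. Since m grams of protein contain mh milliequivalents of bonds, the cleaved fraction is VN/(mαh). Here α is 0.992 and h is 8.3 meq/g.

Now let protein concentration be P. Enzyme concentration is rP, and the stock contributes small solutes at sP, with r and s constant. The solute-to-enzyme ratio is therefore s/r at every dilution. Any suppression governed by that ratio survives extrapolation to zero. This mechanism is unproven, but it may explain why even 5 g/L plasma can read about a third low.

To reduce s itself, dialyse cold against distilled water using a 14 kDa membrane until successive baths stay near 1 µS/cm. Remeasure protein, then set dilutions and doses. Since the evidence is narrow, digest dialysed and untreated samples at both ends of the range.

Use the dialysed fraction for the purified product. Mean peptide length is approximately its reciprocal, so a fraction one third too low overstates length by about half.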